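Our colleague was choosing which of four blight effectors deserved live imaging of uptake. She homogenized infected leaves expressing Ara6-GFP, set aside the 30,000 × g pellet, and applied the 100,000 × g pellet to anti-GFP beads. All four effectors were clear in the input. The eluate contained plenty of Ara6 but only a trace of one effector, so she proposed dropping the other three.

Keep all four candidates until she has tested the pellet she set aside. Ara6-associated effector is recovered mostly at 30,000 × g, where larger compartments sediment. Strong input bands at 100,000 × g could represent other vesicles, so her negatives may be misleading.

She should immunopurify the slower pellet without detergent, alongside the faster one from the same tissue, then compare each effector's total recovery and its ratio to captured Ara6. Few effectors have been examined this way, so she needs both eluates before drawing up the imaging shortlist.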